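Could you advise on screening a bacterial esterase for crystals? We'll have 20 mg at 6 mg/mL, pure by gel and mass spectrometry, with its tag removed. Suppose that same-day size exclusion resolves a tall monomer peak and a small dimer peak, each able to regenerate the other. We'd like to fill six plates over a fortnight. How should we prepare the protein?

A contaminant is the usual worry with an extra peak, but your purity checks answer that. I'd look instead at the fortnight, because material that can still react keeps trading its starting form for another while it waits. Semen collected from sole loses motility within minutes if undiluted, probably because accompanying urine activates the sperm early.

Your change is association. The first chromatogram may catch it barely started, so you could dismiss the dimer as too scarce, while any stored pool drifts back to a mixture.

A minor dimer can become the majority after a few days at 4 °C. Refrigerate 8 mg undiluted, run a sample daily for at least three days, and fractionate when the ratio levels off. Separate and screen the rest now. Don't merge the peaks, since only one may crystallize, and only while fresh. Give both the same screens at equal mg/mL straight off the column, and flash-freeze leftovers immediately for later plates, checking one thawed aliquot by size exclusion.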